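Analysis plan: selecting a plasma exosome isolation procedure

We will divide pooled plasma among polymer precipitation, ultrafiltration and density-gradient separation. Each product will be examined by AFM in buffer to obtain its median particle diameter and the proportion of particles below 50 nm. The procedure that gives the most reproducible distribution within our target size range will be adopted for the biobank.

Substrate. All primary measurements will use poly-L-lysine/glutaraldehyde mica. We will not rely on EDC/NHS coupling to carboxyl/methyl monolayers on gold, where some exosomes show reduced height and attachment. Their volume-derived diameters are also approximately halved, an error that could carry much of a distribution below our 50 nm threshold.

Preparation. Freshly cleaved sheets will receive 100–200 µL of 0.01% (w/v) poly-L-lysine, 100–200 µL of 0.2% glutaraldehyde and 15 µL of isolate, in that order. Every addition will stand for 30 minutes before rinsing with PBS, pH 7.2. Each isolate will be mounted twice, alongside a buffer blank, and imaged under PBS within 24 hours in tapping mode with a 0.12 N/m cantilever.

Outcomes. We will record counts per area, height (H) and tip-corrected width at half height (D). The diameter estimate will be (D²H)^(1/3).

Verification. Because the advantage of mica may not extend to every exosome preparation, each isolate will also be sized by electron microscopy, and disagreements will be investigated before ranking.

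Decision. The procedure will be selected on the verified mica distributions.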